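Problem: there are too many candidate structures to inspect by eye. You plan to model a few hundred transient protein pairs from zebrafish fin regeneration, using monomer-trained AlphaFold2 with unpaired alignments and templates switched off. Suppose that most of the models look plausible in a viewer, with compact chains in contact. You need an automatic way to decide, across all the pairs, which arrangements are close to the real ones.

Incorrect models of this kind usually contain well-folded chains in the wrong position, so a tidy appearance or high overall pLDDT means little. Interface pLDDT and pTM are more useful, and about equally so. Interface energy does better still across pooled complexes: expect it to put a wrong model above a near-native one about a third as often.

To fix the problem, first apply Rosetta FastRelax, with backbone and side chains restrained to their original positions and constraint ramping off. Include input side chains, -ex1 and -ex2 rotamers, hydrogen optimisation and His/Asn/Gln flips. Then run InterfaceAnalyzer under REF15 and order the models from the most negative cross-interface binding energy upward. Try −16 Rosetta units or lower as an initial pass mark.

Because outcomes vary between labs, test both the mark and the ranking on 20–30 similar solved complexes, predicted your way and given CAPRI grades. Compare energy with interface area, interface pLDDT and pTM by ROC AUC, bootstrapped by complex. Make energy the automatic filter unless a simpler measure is clearly its equal.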